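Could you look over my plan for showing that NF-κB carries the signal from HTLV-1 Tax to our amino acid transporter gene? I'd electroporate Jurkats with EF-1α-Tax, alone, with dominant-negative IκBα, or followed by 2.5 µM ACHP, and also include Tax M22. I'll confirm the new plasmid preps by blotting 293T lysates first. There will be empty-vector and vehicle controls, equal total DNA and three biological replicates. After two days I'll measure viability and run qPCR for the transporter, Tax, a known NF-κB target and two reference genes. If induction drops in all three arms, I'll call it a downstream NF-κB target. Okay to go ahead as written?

What would a drop in all three arms prove? It points to NF-κB only if the cells are healthy and contain comparable Tax. Could toxicity explain it? Viability and two reference genes should reveal that. Could ACHP act off target? It could, but the two genetic arms would not share that effect.

Is Tax comparable, then? The EF-1α promoter should depend little on NF-κB, and the Tax qPCR will check the transcript. But protein does the signaling. The only blot is in 293T cells. That shows the plasmids work. It says little about how much Tax accumulates in a T cell with NF-κB blocked.

Could all three arms lower Tax protein together? I think they could. Tax binds the IKK complex and is heavily modified as it signals. NF-κB also supports growth and biosynthesis in T cells. So Tax may depend on the pathway it activates for its own accumulation, though findings on this are mixed across labs. Dominant-negative IκBα, ACHP and M22 would all remove that support. Their agreement would then be less independent than it looks.

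Would the present controls catch this? No. Tax mRNA could stay level while the protein fell. The known NF-κB target would drop either way. The transporter would drop too, even if Tax drove it through CREB or another route. I can't be sure this will happen, but I consider it a real risk, and it would mimic exactly the result you want.

So I would not go ahead quite as written. Blot Tax in the Jurkats themselves, in every arm, from the same harvest as the RNA. If it is lower, titrate the Tax plasmids and compare induction at matched protein levels. Call the transporter a downstream NF-κB target only if the drop persists with comparable Tax protein.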